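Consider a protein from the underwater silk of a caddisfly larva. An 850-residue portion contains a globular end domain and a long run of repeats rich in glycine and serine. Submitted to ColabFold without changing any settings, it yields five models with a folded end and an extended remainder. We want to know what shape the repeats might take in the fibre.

Measure alignment depth along the chain, and search again with Jackhmmer if the repeats are bare. This follows from how the models arise.

AlphaFold2 draws structural information from aligned sequences. At position i, the supply is

d(i) = number of aligned sequences without a gap at i.

That count equals the number of relevant database sequences multiplied by the fraction the search recovers. MMseqs2 can recover very few for repeats, probably because it suppresses compositionally biased matches. Thus a small d(i) cannot establish that similar sequences are absent, and the resulting coil cannot establish disorder. More models leave d(i) unchanged.

We must therefore vary the search. Merge Jackhmmer hits for the unmasked fragment from UniRef90, small BFD and MGnify, initially requiring 50% coverage and 20% identity. Recalculate d(i), which may rise by two orders of magnitude, though how often is unknown. Predict five models with eight ensemble passes and Amber relaxation.

Because added hits may share only composition, a recurring fold remains an alignment-dependent hypothesis. Test its simulated diffraction against the fibre's.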